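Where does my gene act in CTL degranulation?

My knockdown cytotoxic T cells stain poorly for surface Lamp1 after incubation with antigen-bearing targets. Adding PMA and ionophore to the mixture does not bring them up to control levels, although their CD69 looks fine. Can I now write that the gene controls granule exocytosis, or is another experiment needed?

You need more evidence. Those drugs substitute for TCR signalling, but strong degranulation still requires integrin-mediated contact, so poorly adhering cells give your exact pattern.

Run the drugs with and without targets. Losing only the gain from targets suggests faulty contact. A weaker response without targets suggests faulty secretion, provided controls clearly exceed background. Then count conjugates by flow as a fraction of all T cells, and examine ICAM-1 binding and pulling if contact is implicated. Reports are mixed, so confirm integrin dependence in your system with an LFA-1-blocking antibody.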